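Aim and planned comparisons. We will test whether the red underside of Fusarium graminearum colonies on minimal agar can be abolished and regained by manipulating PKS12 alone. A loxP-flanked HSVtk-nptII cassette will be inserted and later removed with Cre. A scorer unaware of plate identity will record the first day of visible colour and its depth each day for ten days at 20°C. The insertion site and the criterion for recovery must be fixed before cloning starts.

Most people would first try a short intron, preserving the donor, branch point and acceptor. However, excision leaves a 34 bp loxP scar, which in a short Fusarium intron can substantially impair the gene even with those signals intact. Weak colour would then understate how reversible the trait is. A scar just upstream of the start codon can be nearly harmless, and the full cassette switches the gene off from either position. Site choice is therefore the most important step.

1. We will insert the cassette 7 bp upstream of the start codon.
2. We will select on 30 mg/L G418, confirm integration and loss of colour, and single-spore purify twice.
3. We will PEG-transform 100 µL of protoplasts (10^8/mL) with about 5000 units of Cre in place of DNA, alongside a no-Cre control.
4. We will plate 600 µL of the finished mixture (about 6 mL in total) in 15 mL of regeneration medium. After 2 hours, we will overlay with 15 mL containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU).
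5. After 4 to 7 days, we will transfer colonies to minimal medium with 12.3 µg/L FdU, allowing for up to about half failing to grow.
6. We will identify excisants with a three-primer PCR that separates the wild-type, disrupted and excised alleles. Most survivors should be correct.
7. Because results differ between labs, we will measure recovery directly, growing equal plugs of confirmed excisants beside the wild type and disrupted parent.

The primary comparison is between excisants and wild type, for both onset and intensity. We expect excision largely to restore colour, and will report recovery if both measures are close to the wild type. If excisants are clearly later or paler, we will rebuild at another site or use scarless replacement.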